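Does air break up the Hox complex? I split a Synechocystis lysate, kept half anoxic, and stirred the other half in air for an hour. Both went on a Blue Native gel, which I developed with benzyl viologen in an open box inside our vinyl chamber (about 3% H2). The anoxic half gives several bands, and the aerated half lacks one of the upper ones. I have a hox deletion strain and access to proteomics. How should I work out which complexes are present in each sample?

Your missing complex may still be intact and just short of hydrogen. At room temperature, water holds about 0.8 mM H2 per atmosphere of the gas, so your box offers around 25 µM. Besides being the substrate, hydrogen helps oxidized [NiFe] enzymes recover. An aerated form can therefore stay blank in chamber gas yet stain under pure hydrogen. Even your anoxic lane could be missing a major complex.

Redo the experiment this way.

1. Load both samples and the deletion equally, at 200–400 µg per lane, on duplicate Blue Native gels. Run them cold and anoxic.
2. Before leaving the chamber, close one gel in a gas-tight container of anoxic buffer containing 1 mM benzyl viologen. Tetrazolium chloride is optional and makes the stain permanent.
3. Flush with 100% H2 at a properly vented gassing station, and maintain that atmosphere for the entire incubation. This is the step that matters most.
4. Take pictures periodically, letting no air in, until the pattern stops gaining bands.
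5. Develop the other gel in chamber gas with matching dye and duration.
6. Excise all active bands that the deletion lacks, weak ones included, for mass spectrometry.

If your band returns under pure hydrogen, its absence was no evidence of breakup. If it does not, slice both lanes and see whether the subunits actually move before claiming disassembly.

Name bands by apparent mass, then match them to sums of subunit masses, allowing multiple copies. A band near 165 kDa would probably be HoxHYUFE, for instance. Keep assignments tentative, because inactive complexes can run alongside active ones, small subunits get missed, and electrophoresis itself may generate subcomplexes.

The hydrogen dependence is known only qualitatively, from one enzyme, and its mechanism is unsettled, so rely on your matched pair. Pure hydrogen shows what can be active. Use lower pressures to ask what works physiologically.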